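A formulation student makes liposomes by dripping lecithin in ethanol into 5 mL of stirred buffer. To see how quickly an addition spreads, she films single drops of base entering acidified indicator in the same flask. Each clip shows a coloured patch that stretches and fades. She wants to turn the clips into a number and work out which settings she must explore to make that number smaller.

Start with the pixels. Uneven composition produces uneven colour, so the standard deviation s of normalised green intensity in a fixed region tracks patchiness. Let s_end be its mean over the last ten frames. Mixing is 95% complete once |s − s_end| stays below 0.05 × |s_peak − s_end|.

Now consider what sets that time. The drop must join the circulating liquid and then be distributed. Assuming time is proportional to 1/rpm ignores how it joins. Equating mgh with mv²/2 gives an arrival speed v = √(2gh), nearly 0.8 m/s after 3 cm. This plausibly carries the drop beneath the surface, although that mechanism is unverified. A few centimetres can divide mixing time by about five to eight, while twice the rpm divides it by three to five. If circulation is feeble, however, penetration may gain nothing.

It follows that height and speed need a joint test. She should film three clamped heights, measured from the surface, at each of three speeds, with at least four repeats, and trust only differences exceeding the scatter. Ratios depend on vessel and liquid, so she should confirm her choice with ethanol feed and check liposome size, polydispersity and yield.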